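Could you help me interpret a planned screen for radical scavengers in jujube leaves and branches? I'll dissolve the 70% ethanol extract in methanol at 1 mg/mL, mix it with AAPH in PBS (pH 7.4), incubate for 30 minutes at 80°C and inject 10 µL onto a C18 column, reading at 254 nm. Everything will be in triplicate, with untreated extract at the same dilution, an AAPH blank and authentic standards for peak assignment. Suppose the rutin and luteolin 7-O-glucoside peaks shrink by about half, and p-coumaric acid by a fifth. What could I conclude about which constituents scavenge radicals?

Let's start with what a shrinking peak means: some of the parent compound has gone. At 80°C, AAPH has a half-life of roughly half an hour, so it supplies plenty of radicals, which become peroxyl radicals while oxygen lasts. Rutin and luteolin 7-O-glucoside both have a catechol ring that readily gives up hydrogen, whereas p-coumaric acid has a single, less reactive phenolic group. The proposed pattern fits that chemistry.

Could heat and buffer alone do it? If our untreated extract stays cold, the comparison includes any thermal loss or autoxidation. To explain the flavonoid result entirely, both compounds would need half-lives of about 30 minutes without AAPH. Their glycosidic bonds hydrolyse slowly near neutral pH, and neither has the free 3-hydroxyl that makes quercetin so easily oxidised. We might roughly expect losses of a few percent to a fifth, depending on trace metals. That is unlikely to explain a halving, but it could matter for a change as small as that of p-coumaric acid. We should therefore also heat extract in the same methanol and PBS without AAPH, in sealed vials, and calculate depletion against that.

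We also need to ask whether depletion measures potency. The constituents compete for radicals, and one phenolic can regenerate another. With this much heat, oxygen may also run low, letting carbon-centred radicals contribute. These effects could shift the percentages and obscure small differences, but they would not turn radical-driven consumption into a false hit.

We can reasonably conclude that rutin and luteolin 7-O-glucoside are likely radical scavengers in this extract and are consumed more readily than p-coumaric acid. That compound is a weaker candidate, which counts only if its loss exceeds that in the heated control. We cannot rank the two flavonoids, assign shares of total antioxidant capacity from percentage losses alone, or infer activity at body temperature without testing the pure compounds there.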